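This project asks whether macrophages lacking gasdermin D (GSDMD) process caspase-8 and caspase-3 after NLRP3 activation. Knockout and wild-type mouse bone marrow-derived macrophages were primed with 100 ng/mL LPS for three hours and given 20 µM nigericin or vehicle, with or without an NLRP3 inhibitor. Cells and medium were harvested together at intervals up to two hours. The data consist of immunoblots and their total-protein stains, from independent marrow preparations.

**Suitability of the design.** Nigericin is a concern when GSDMD-deficient macrophages are classified by appearance. It can leave them swollen and apparently necrotic despite active apoptotic caspases, probably because the ionophore upsets osmotic balance. An imaging study would do better with 5 mM ATP. It would also need to time any caspase-3/7 reporter against membrane permeabilization, because that reporter lights up in pyroptosis too.

Our endpoint is protein cleavage on a blot. No cell is scored by shape, so swelling cannot cause a scoring error. We will analyze the nigericin samples in the standard way.

**Steps.**

1. Confirm that GSDMD is present in wild-type samples and absent from knockouts.
2. Identify full-length and cleaved caspase-8 and caspase-3 by molecular weight, using unsaturated exposures.
3. Measure each cleaved band, subtract local background, and divide by the lane's total-protein signal.
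4. Compare genotypes on the same membrane, showing each beside its time-matched vehicle control.
5. Check that the inhibitor reduces cleavage before attributing the response to NLRP3.
6. Average technical repeats within each marrow preparation, and treat preparations as the biological replicates.
7. Plot cleavage against time, and report the difference between genotypes with its confidence interval and the uncropped blots.

**Interpretation.** Strong cleavage of both caspase-8 and caspase-3 in knockouts will support engagement of the apoptotic pathway. Cleaved caspase-7, if probed, will not count as evidence on its own, since pyroptotic macrophages also produce it. Blots pool many cells, so we will draw conclusions about the population without estimating a percentage of apoptotic cells.

**Limits.** Laboratories do not all see the same response to nigericin in these knockouts. We will check that the cleavage pattern repeats across our preparations, and anyone extending this work to microscopy should first compare the two triggers directly.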